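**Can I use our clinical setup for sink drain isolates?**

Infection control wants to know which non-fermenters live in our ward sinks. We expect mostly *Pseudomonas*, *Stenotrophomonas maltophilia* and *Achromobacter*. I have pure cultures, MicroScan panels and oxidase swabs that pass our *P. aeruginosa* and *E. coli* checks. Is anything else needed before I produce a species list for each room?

Yes, get an oxidase product from a second manufacturer. *S. maltophilia* can read differently between products that both pass those easy controls. MicroScan builds your entry into the biotype, so a positive alone can put the wrong species on a room's list.

Try both products on your controls and ideally ten or more confirmed *S. maltophilia*, since one strain may reveal nothing. Sample the same overnight blood agar growth and follow each insert's timing. Favor the product that reads this species as negative while detecting the positive control, and decide now that it settles disagreements.

If your swabs give unexpected positives but you must use them, confirm every positive with the other product. Another swab of the same brand cannot expose the bias. Record both readings, and where the entry changes, recalculate the identification from the existing wells. Keep positives that both products confirm, as some strains truly are positive.

This advice rests on limited evidence, for this species only, so count how often your own products disagree.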